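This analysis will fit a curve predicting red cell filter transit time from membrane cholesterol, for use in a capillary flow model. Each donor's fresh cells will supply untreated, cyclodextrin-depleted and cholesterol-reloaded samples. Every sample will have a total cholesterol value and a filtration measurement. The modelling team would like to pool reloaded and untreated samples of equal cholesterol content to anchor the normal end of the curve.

Image live cells before pooling any samples. Reloading can normalize cholesterol content while rim domains stay missing and filtration stays slow, so pooling by content could bias the curve.

Label with the cholesterol probe mCherry-D4, count rim and central domains per cell face by confocal microscopy, and divide rim counts by total counts. Pool only when content, counts and rim fraction match the donor's untreated cells, within tolerances preset from untreated replicates. Otherwise, model reloaded samples separately. Evidence is limited and does not prove that domains govern filtration, so check each regimen.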